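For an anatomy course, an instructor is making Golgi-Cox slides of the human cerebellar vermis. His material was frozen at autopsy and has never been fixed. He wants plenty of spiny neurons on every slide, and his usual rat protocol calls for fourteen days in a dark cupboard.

**1. Will the cupboard work here?**

It will probably work poorly. Thawed, unfixed brain digests itself at room temperature, leaving perhaps a quarter as many visible neurons as staining near 0 °C.

**2. What should he do instead?**

He should put barely thawed 3 mm slices into chilled stain and keep them dark in ice water for 30 days, renewing with cold solution on days 1, 8, 15, 22 and 28.

**3. What is the trade?**

Dendrites look somewhat shorter, but many more neurons and spines appear. Evidence is limited, so he should check against a matched cupboard piece.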